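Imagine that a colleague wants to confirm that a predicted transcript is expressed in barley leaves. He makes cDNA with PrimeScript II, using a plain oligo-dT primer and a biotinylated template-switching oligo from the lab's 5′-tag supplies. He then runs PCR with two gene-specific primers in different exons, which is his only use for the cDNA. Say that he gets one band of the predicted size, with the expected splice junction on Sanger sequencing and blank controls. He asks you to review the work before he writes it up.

The work supports his conclusion, and his choice of oligos is fine.

These reagents do call for care when they are used to build a 5′-tag library by EcoP15I digestion and streptavidin capture. In that setting, a plain oligo-dT primer is expected to produce byproducts containing its own sequence, which can end up among the sequenced tags. The practice there is to put 5′ biotin-TEG on the oligo-dT primer as well as the switching oligo.

He is making no tag library, however. Both of his PCR primers sit within the gene, so amplification depends on cDNA that carries those two gene sequences. Byproducts derived from the oligo-dT primer would not supply that template, however they form. He is also not counting reads, so there is no sequencing capacity for them to take up.

The band has the right size, its sequence shows the spliced product, and the controls are clean. He should keep the plain primer for this assay and report that the transcript is expressed in barley leaves.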